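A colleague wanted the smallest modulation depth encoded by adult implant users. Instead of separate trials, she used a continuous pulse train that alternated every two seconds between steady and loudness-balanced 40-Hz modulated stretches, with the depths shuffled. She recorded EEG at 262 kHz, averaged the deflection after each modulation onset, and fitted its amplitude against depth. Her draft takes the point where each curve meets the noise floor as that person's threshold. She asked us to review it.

Continuous presentation leaves the weakness of the cortical change response intact. In implant users it usually vanishes below full depth even when the envelope is still encoded. These curves will therefore be fitted mostly to noise, giving inflated or indeterminate thresholds whichever function is chosen.

Reanalyze the modulated stretches for the 40-Hz steady-state response, which often persists at half depth and below. Use the mastoid opposite the implant against Cz, and interpolate across every pulse artifact before filtering.

Residual artifact also repeats at 40 Hz, so significance alone proves little. Record each participant for about five minutes each at 34, 37, 40 and 43 Hz at full depth. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 gives latency in seconds. Neural activity takes 30–50 ms, whereas artifact has almost no delay. List contaminated participants as unmeasurable.

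For the others, apply Hotelling's T² to the complex 40-Hz coefficients of about 200 stretches per depth. Replace each fitted threshold with the shallowest significant depth, described as an upper bound on encoding threshold that has not been validated against perception.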